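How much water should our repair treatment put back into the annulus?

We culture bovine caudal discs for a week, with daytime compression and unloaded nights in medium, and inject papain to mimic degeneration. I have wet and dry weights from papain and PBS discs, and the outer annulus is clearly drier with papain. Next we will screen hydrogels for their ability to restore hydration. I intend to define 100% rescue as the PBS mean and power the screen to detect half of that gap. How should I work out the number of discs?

Your definition of full rescue comes from discs that spent a week in medium, swelling freely every night. Their outer annulus may have become wetter than it was in the animal, probably because the surrounding tissues were removed. Papain discs can meanwhile stay near native hydration. If that happened, your screen would reward gels for overhydrating the annulus, so settle the target before the sample size.

1. Run a fresh-versus-PBS pilot to estimate swelling and variability. The evidence is thin and differs among labs, and confinement, continuous loading or a different osmolarity may change the effect.

2. Use that pilot to size a run in which discs from each tail are randomized to day 0, PBS and papain. Sample day 0 discs on the day of dissection, and wash all groups alike. Fresh discs from new tails cannot cleanly anchor your old data.

3. Harvest the cultured groups at the same point in the loading cycle. Take about 50 mg each of outer annulus, inner annulus and nucleus, keeping them separate.

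4. Weigh at once, lyophilize to constant mass, and compute water (%) = 100 × (wet − dry)/wet.

5. Estimate PBS minus day 0, papain minus day 0 and papain minus PBS by region, accounting for animal and adjusting the intervals for multiple comparisons.

6. Measure glycosaminoglycan in the dried tissue and medium to confirm digestion.

If papain falls below day 0, you have a real deficit, and day 0 is your target. If PBS also exceeds day 0, report both contributions and power the screen on half of the deficit alone, using the within-animal variability.

If PBS is high and papain matches day 0, with the interval inside a margin chosen beforehand, there is no meaningful annulus water loss to rescue. That does not show that papain is protective. Consider an endpoint tied to nucleus matrix damage, since the nucleus can lose about half its glycosaminoglycan while its water content after free swelling hardly changes.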